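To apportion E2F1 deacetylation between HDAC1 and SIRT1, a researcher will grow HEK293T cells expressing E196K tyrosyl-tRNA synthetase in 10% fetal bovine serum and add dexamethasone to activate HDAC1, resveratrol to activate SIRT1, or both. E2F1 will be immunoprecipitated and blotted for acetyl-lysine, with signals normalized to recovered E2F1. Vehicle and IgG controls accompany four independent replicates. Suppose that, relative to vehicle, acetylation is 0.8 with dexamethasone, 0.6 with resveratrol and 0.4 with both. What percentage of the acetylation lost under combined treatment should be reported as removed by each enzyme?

An acetyl-lysine blot of immunoprecipitated E2F1 measures the net balance of acetylation and deacetylation, without identifying the enzymes responsible. Assigning shares would require each drug to act only through its intended enzyme, and neither can be assumed to. Dexamethasone acts through the glucocorticoid receptor and changes transcription broadly. Resveratrol has many targets, including tyrosyl-tRNA synthetase, which these cells express in mutant form. Either drug could also reduce acetyltransferase activity. Vehicle and IgG controls cannot distinguish these routes.

No percentage should therefore be reported for either enzyme. The losses of 0.2 and 0.4 sum to the combined 0.6, which invites a split of 33% HDAC1 and 67% SIRT1. However, those fractions describe drug effects at the chosen doses, and additivity does not establish which enzyme acted.

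Report that E2F1 acetylation fell by 20% with dexamethasone, 40% with resveratrol and 60% with both. To test whether those reductions depend on each enzyme, repeat the treatments after depleting HDAC1, SIRT1 or both, with rescue by active and catalytically inactive versions.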